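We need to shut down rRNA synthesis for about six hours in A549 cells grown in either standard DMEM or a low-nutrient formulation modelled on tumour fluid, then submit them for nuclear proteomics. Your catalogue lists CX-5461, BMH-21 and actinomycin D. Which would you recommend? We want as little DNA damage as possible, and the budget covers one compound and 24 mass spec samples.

I'd choose BMH-21. It shuts down RNA polymerase I quickly, with little DNA damage signalling at working doses. Start with 1 µM for six hours against matched DMSO. It also triggers degradation of the polymerase subunit RPA194, so expect that protein to fall in your data. Because it intercalates into DNA and can disturb chromatin, use the lowest effective dose.

CX-5461 is the poorest fit because it poisons topoisomerase II and causes replication-associated damage. Actinomycin D at about 5 nM is a reasonable alternative if you want to avoid RPA194 degradation, but higher doses increasingly inhibit polymerase II and damage DNA.

Use the 24 samples for two media, each with vehicle or drug, in six independent biological replicates. Give the cells 24 to 48 hours in their medium, with the same dialysed serum in both, and aim for about 70% confluence at harvest. One 10 cm dish per sample is usually ample. Add the drug without changing the medium, since fresh nutrients stimulate rRNA synthesis.

Before committing those samples, pilot 0.25, 0.5 and 1 µM in both media. Low glutamine can blunt the response to these inhibitors, so try 2 and 4 µM if the low-nutrient cells fall short. Measure 47S pre-rRNA by qPCR, aiming for a drop of at least 80 to 90% against each medium's own vehicle, and check γH2AX. Confirm shutdown with a 5-ethynyl uridine pulse, since starvation can slow processing and keep 47S high even when synthesis is low. Compare the two vehicle controls carefully, because nutrient restriction can itself suppress rRNA synthesis and leave little for the drug to inhibit. If low-nutrient labelling is already near the floor, shorten the adaptation or use a milder formulation. Don't choose the dose by p53 induction, which can also depend on nutrition.

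For the proteomics, process each replicate's four conditions together, randomise the run order and test for an interaction between drug and medium. Solubilise the whole nuclear pellet in SDS with sonication, using a cleanup your facility supports, because ordinary salt extraction leaves much of the nucleolar material behind.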